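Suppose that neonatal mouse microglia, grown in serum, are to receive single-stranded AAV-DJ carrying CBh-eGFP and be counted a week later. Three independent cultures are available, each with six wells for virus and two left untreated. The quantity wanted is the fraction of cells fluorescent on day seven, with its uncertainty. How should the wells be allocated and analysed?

Microglial autofluorescence is no obstacle, since the untreated wells set the threshold. More interesting is the week's delay, which resembles a wait inherited from other systems. Such waits can outlast the process they allow for, wasting time and making a quick event seem slow.

Expression may indeed come early here. At 5 × 10^4 genomes per cell, this vector can give low, even fluorescence within two days. Laboratories' results are mixed, so anyone relying on that speed should check it in a pilot.

However, early onset misleads only if the week is taken to be the time that expression needs. Here day seven defines the quantity, and a fluorescent cell counts equally whenever it first lit up. Read every well on day seven, average the six treated wells within each culture, and report the mean and confidence interval with n = 3.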